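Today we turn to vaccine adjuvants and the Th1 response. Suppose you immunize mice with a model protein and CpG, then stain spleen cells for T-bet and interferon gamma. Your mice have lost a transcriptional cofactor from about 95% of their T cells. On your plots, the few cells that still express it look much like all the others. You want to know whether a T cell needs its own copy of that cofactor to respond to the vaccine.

Ask yourselves where the differentiation signal comes from. Interferon gamma promotes T-bet, and T-bet promotes more interferon gamma. Disable nearly all the T cells, and the intact few may lose that reinforcement. Matching plots could mean that everybody failed, which you would only notice by immunizing separate control mice.

So give the mutant cells competent neighbors. Rebuild irradiated mice with mutant and wild-type marrow, marking both donors and the host with different CD45 combinations. Your intact fraction is 1 − md, with m the mutant share and d the deletion efficiency. An even mixture takes you from 5% to roughly half. Wait a minimum of eight weeks, immunize, and compare T-bet+ interferon gamma+ frequencies between donors, mouse by mouse.

Read the wild-type donor first. If it responds poorly, lower m and try again. Once it responds well, a persisting mutant deficit is intrinsic, and full recovery points to the environment.

This reasoning rests on limited evidence from Th2 responses. Here, IL-12 and NK cells may supply enough signal anyway, and those separate control mice let you check.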